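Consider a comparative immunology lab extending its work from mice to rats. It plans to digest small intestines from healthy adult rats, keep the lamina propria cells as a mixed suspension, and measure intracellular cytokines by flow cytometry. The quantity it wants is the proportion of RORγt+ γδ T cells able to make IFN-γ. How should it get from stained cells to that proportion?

A cytokine-positive event arises when a cell responds to the stimulus in the well, makes the protein, and retains enough of it under secretion blockade to be stained. So, approximately:

Observed fraction = capable fraction × share of capable cells that the stimulus brings to detection.

Reading a PMA/ionomycin result as capacity assumes that the last term is near one. In mixed small intestinal suspensions from uninfected mice, that assumption fails. RORγt+ γδ T cells make negligible IFN-γ with PMA/ionomycin or anti-CD3 alone, yet make it when IL-23 is supplied before PMA/ionomycin. Priming with 40 ng/ml IL-23 also exposes more producers than 20 ng/ml IL-12.

It follows that a blank rat stain after routine stimulation would be weak evidence of inability. Whether rats share the mouse ranking is unsettled, so IL-23 is the starting candidate in a small comparison:

1. Divide one preparation among four wells in supplemented RPMI 1640 with 10% FBS. The starting cells are then the same, and differences reflect the stimulus.
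2. Prime for 3 hours with nothing, IL-23 at 40 ng/ml, IL-12 at 20 ng/ml or a higher IL-12 dose, using cytokines active on rat cells.
3. Give every well 50 ng/ml PMA, 750 ng/ml ionomycin and monensin (GolgiStop, 1 μl/ml) for a further 3.5 hours.
4. Using rat-reactive antibodies and a viability dye, stain the surface, then fix, permeabilize and stain RORγt, IFN-γ and IL-17A.
5. Among live single CD45+CD3+TCRγδ+RORγt+ cells, count IFN-γ producers with and without IL-17A.

Failure in all four wells calls for checking viability, cytokine activity and Tbet, while a gap closed by extra IL-12 means the ranking depends on dose. The working expectation is that IL-23 will lead, mostly through double producers. If it does, prime the remaining rat samples with IL-23 and report their positive fraction as capacity under that stimulus.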